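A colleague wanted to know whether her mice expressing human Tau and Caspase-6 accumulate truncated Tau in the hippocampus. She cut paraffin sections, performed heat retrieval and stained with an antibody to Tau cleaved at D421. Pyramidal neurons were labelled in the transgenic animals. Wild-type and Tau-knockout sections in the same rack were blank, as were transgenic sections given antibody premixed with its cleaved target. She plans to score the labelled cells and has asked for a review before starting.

Her plan is sound, and she can score the slides.

Staining of this kind misleads when the antibody binds something else in the section. That happens with Tau-C6g, the antibody to human Tau cleaved at D13, which labels paraffin sections of wild-type mouse brain even though mouse Tau lacks its epitope. A D13 claim would therefore call for a denaturing blot with Caspase-6-digested recombinant Tau as a standard, and even then a missing band would be inconclusive.

Her antibody recognizes the D421 cut and must be judged on its own controls. Under her conditions, brain without the target is blank, and preadsorption removes the signal. The cross-reaction that would justify moving to a blot is absent.

She should choose matched hippocampal levels, code the slides to hide genotype, and apply one threshold throughout. She can then count labelled neurons per unit area, average the sections from each mouse, and compare groups with the animal as the unit. The result can be reported as evidence of Tau cleavage at D421.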